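A quick look at a standard assay would suggest that caspase-8, a protein-cutting enzyme, hardly touches the cell-death protein gasdermin E. But the usual buffer is nearly neutral. In the mild acidity that stressed cells can reach, cutting improves markedly, although nobody knows why.

Cells lining lymph vessels can be similarly misjudged. In a serum-free gel with the growth factors that suit blood vessel cells, they make mostly solid cords, possibly because they contract too much. With four added drugs, they build hollow networks. In both cases, a borrowed recipe hides an ability.

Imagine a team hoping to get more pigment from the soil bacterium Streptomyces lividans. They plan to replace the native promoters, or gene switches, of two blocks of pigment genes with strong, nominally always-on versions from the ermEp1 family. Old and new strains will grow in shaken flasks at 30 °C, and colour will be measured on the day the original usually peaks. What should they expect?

Here too, newcomers must perform under terms set for something else. The measurement day is the team's equivalent of the neutral buffer or the blood vessel medium. It catches the original at its best, so any strain with a shifted schedule will look weaker than it is.

There is reason to suspect a late shift. In the related S. albus, ermEp1 replacements can push the first appearance of compounds called pamamycins from about 12 hours to 24, and prolong their production by days. Whether the pigment follows suit needs checking.

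The team should measure pigment and biomass every 12 hours for at least four days, more often around onset, until each strain stops gaining colour. Attaching each promoter to an easily measured reporter gene should distinguish its timing from its strength. They should also try unequal promoter pairs to test the balance between the blocks, and compare every strain at its own peak.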